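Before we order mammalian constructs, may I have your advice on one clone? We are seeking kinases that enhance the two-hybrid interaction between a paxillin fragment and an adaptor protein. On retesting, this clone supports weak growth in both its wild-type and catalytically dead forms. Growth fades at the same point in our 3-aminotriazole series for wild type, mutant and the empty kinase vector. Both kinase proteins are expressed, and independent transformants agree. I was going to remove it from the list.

Remove it as you intended. A hit with a growing dead mutant deserves further work when the kinase protein enables the interaction, because it may be acting as a scaffold and covering up its own catalytic effect. Your strain grows equally well with the empty kinase vector, so there is no kinase-dependent growth for scaffolding to explain. The inhibitor series also left room to see an improvement.

Enter the clone as "no enhancement detected in yeast", and order constructs for the hits that reproducibly outgrow the vector control.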